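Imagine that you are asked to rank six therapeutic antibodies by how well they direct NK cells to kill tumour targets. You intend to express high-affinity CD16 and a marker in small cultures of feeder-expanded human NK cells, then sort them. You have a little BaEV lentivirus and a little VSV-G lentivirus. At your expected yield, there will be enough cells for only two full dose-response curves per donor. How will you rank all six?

A fair ranking needs all six antibodies tested on each donor's cells, so you must triple your supply of effectors. You might reach for more vector, but five times the dose gives only about twice the transduction.

Instead, choose the BaEV vector and raise the medium's viscosity to 3 centipoise with methylcellulose. That is worth roughly five- to eightfold, more than most commercial enhancers offer, and it has no detectable effect on viability or killing. The envelope matters, since thickening leaves the VSV-G ceiling in NK cells where it was.

At the bench, look up the percentage of 56 kDa methylcellulose that gives this viscosity. Multiply it by your final volume and divide by three to get the volume of 3% stock in IMDM. Combine that with 100,000 cells, vector titred on NK cells and 100 U/mL IL-2, in 200 µL overall. Give them 24 hours, wash in warm medium and expand again. On day nine, sort the marker-positive cells and run all six curves side by side.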